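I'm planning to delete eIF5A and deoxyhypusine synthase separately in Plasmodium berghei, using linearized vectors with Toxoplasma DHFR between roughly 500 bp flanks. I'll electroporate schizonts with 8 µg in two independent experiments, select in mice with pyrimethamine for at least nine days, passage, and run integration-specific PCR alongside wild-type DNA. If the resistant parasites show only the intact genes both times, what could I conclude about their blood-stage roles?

I'll follow the DNA first. Only a small fraction of the schizonts take it up, and only some of those complete both crossovers. Flanks of 500 bp can work in P. berghei, although less efficiently than longer ones. Residual uncut plasmid can persist as an episome, and occasionally the cassette integrates elsewhere or spontaneous resistance arises. Resistant parasites with intact genes are therefore unsurprising, and they don't demonstrate that targeting worked.

Could these loci be closed to recombination? I think that is unlikely. Both are expressed housekeeping genes, homologous integration works broadly across this genome, and I would need two separate loci to be refractory. Ordinary inefficiency shared by my two constructs is more credible, and two attempts reduce that possibility without eliminating it.

Next I'll follow a correctly targeted parasite. Blood stages are haploid, so it loses its only copy and must multiply as its inherited protein dilutes away. If it dies, I see nothing. If it merely grows very slowly, resistant parasites with intact genes can outgrow it during selection and passage, and I may again see nothing. At the PCR, wild-type DNA checks specificity but cannot show that my junction primers work, so I'd also want a positive template.

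The biology points the same way for both genes. Deoxyhypusine synthase performs the first step in activating eIF5A, and this pathway is required for growth in eukaryotes generally.

I would conclude that both genes are probably essential, or very important, for asexual blood-stage growth, and report them as refractory to deletion rather than proven essential. To strengthen that, I'd target each locus with a construct that preserves function, ideally using the same flanks, or show that deletion succeeds when a second copy is supplied. Conditional depletion would then distinguish death from slow growth and reveal the stage affected.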